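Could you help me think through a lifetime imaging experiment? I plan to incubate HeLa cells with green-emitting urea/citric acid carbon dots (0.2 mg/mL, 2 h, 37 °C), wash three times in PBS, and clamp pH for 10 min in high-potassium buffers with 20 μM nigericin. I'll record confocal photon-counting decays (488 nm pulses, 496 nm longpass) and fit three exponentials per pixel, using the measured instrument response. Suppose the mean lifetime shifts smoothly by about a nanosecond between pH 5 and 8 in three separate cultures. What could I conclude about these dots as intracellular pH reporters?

My first question is whose photons I would be fitting. Flavins in HeLa cells absorb at 488 nm and emit in this window, and three exponentials won't cleanly separate them from the dots. But if they supplied a tenth of the photons and their lifetime changed by a full nanosecond, the intensity-weighted mean would move only about 0.1 ns. Even if the dots dimmed with pH against a steady background, a lifetime gap of roughly 2 ns would require the background's share to swing by 50 percentage points. That seems unlikely for clearly labelled cells at this loading, and unlabelled cells imaged at the same settings would show the margin.

Next I wonder whether the dots experience the buffer's pH, since after two hours many will be in endosomes and lysosomes. Nigericin acts on internal membranes too, and 20 μM for ten minutes is a reasonable clamp. Any remaining vesicle acidity would tend to compress or offset the curve, which affects absolute calibration but wouldn't create a smooth response.

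I would conclude that the dots' lifetime responds reproducibly to pH inside HeLa cells between 5 and 8, making them workable lifetime reporters with an average sensitivity of about 0.3 ns per pH unit. I'd read unclamped cells against this in-cell calibration, using the same fitting procedure, and interpret the values as the pH wherever the dots reside, which may be largely endolysosomal.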